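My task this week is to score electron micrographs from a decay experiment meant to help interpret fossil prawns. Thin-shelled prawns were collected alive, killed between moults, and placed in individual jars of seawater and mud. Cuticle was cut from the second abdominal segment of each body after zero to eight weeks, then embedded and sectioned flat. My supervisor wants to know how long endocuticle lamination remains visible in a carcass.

The straightforward plan is to score lamination and plot it against time since death. Could shed skins be contaminating the laminated group? That is a real concern with fossil prawns of unknown origin, because their moults can retain the same fine layering as carcasses. There I would need muscle, or its verified absence in beds that normally preserve it, to tell them apart.

These samples were cut from animals that were collected alive and then killed. Every one is a carcass by its recorded history, so I can proceed with the plan.

I will use the week-zero sections to define intact lamination, hide the sampling dates, and grade the images in random order as intact, partly lost or absent. Badly cut sections will be marked unreadable. I will combine fields into one grade per animal, restore the dates, and plot the proportion retaining lamination at each time, with confidence intervals.

No ultraviolet search for muscle is needed. I can report the curve as persistence of lamination in carcasses under these jar conditions.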